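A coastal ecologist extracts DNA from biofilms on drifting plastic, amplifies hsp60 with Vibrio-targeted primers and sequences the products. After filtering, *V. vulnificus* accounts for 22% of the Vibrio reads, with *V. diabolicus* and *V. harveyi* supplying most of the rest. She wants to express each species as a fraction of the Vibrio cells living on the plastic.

Start with N cells, of which a fraction p_i belongs to species i. Each cell yields reads in proportion to an efficiency e_i, which combines extraction, gene copies and amplification. Reads therefore scale with N p_i e_i, giving the read share

r_i = p_i e_i / Σ(p_j e_j).

Dividing by e_i and making the shares sum to one gives

p_i = (r_i/e_i) / Σ(r_j/e_j).

Reads mirror cells only if all efficiencies match, but *V. vulnificus* and *V. cholerae* tend to have high ones. Both carry hsp60 on each of their two chromosomes, which may contribute alongside primer affinity. Her 22% is thus probably about double the cell share. When efficient species dominate, the first denominator grows and inflation shrinks, so no fixed divisor works.

To obtain efficiencies, she should take an even mixture of counted cells through extraction and sequencing, then calculate e = read share / cell share. The expected bias rests on limited evidence and could reverse with other primers or strains, so she should confirm that her correction also recovers uneven mixtures.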